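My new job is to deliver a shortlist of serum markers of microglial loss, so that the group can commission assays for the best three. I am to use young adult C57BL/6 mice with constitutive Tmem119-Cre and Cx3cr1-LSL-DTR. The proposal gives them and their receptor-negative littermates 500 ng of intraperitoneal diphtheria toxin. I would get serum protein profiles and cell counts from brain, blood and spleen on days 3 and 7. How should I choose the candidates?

Ranking by fold change could have us paying for assays that track the wrong cells. At 500 ng these mice lose lung interstitial macrophages and some lung monocytes along with microglia, and none of my planned counts would show it. At 50 ng they lose the interstitial macrophages but keep their microglia. That makes a low-dose arm the first filter to try, although it has yet to prove itself as a control.

First, I'll set up four groups, with receptor-bearing mice and receptor-negative littermates at each dose.

Second, I'll add a 24-hour harvest. I need lung interstitial macrophages (CD11b-positive, CD64-positive) counted separately from monocytes (CD64-negative) and alveolar macrophages (CD11c-high). Day 7 won't do, as lung numbers have recovered by then after 50 ng.

Third, I'll count Cx3cr1-expressing populations in organs that shape serum composition, including liver and kidney, whether or not they currently express Cre. What 500 ng does there is unsettled. These counts will reveal losses without explaining them, and any further loss will need its own control.

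Fourth, I'll check brains on days 3 and 7. I need intact microglia after 50 ng and confirmed loss after 500 ng.

Fifth, I'll profile serum from every group at each harvest and compare each receptor-bearing group with its dose-matched littermates. Anything that moves at 50 ng comes off the shortlist, since it can change with microglia still present. I expect to drop Ccl2, which rises at that dose. I won't relabel the rejects as lung markers, because liver Kupffer cell numbers go up too.

Finally, I'll rank proteins that move only at 500 ng. Even these could be responding to monocyte loss, or to lung depletion that goes deeper or lasts longer. I'll hand them over as provisional candidates and recommend that we commission assays only for those that hold up under a validated, more selective depletion.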